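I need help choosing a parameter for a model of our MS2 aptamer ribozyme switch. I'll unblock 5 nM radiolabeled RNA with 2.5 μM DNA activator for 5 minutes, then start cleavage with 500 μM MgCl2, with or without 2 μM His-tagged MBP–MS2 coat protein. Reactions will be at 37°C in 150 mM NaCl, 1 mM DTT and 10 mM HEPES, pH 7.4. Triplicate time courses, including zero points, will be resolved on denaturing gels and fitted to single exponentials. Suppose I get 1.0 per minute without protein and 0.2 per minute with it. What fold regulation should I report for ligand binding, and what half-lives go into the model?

I first want to know whether the slower rate represents bound RNA. At 2 μM, the protein is in 400-fold excess and far above the usual nanomolar dissociation constant for MS2 hairpins. Binding should take roughly seconds or less, against about 40 seconds for half the free RNA to cleave. Incomplete or late binding is therefore unlikely to distort the comparison much.

Could that much protein slow cleavage nonspecifically? Magnesium sequestration would have to remove a large share of the 500 μM present to explain a fivefold change, and even several ions per protein would remove only about 10 μM. The DNA activator binds some magnesium too, but it is present in both reactions. General RNA coating also seems unlikely, since 150 mM NaCl weakens electrostatic sticking and MBP is not an RNA-binding protein. A binding-defective aptamer would confirm specificity, but I see no particular reason to expect it to overturn this result.

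I would report fivefold inhibition of cleavage, from 1.0 divided by 0.2, at 2 μM ligand and 500 μM magnesium. Dividing ln 2 by each rate gives half-lives of 0.69 minutes, or about 42 seconds, without protein and 3.5 minutes with it. I would enter these as the cleavage half-lives of the free and ligand-saturated switch under these conditions, keeping any other RNA decay as a separate term in the model.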